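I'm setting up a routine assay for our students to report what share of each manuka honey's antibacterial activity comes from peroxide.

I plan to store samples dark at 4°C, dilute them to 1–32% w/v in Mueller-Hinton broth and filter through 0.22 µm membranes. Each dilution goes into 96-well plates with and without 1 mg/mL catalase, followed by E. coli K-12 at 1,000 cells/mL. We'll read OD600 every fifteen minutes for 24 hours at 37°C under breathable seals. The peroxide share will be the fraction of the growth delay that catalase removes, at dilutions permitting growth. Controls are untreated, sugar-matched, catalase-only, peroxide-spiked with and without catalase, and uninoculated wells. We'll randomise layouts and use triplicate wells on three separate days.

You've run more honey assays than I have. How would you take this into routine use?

Catalase rescue measures the peroxide contribution only if the enzyme removes peroxide and leaves other inhibitors alone. Much of the design supports this. Cold, dark storage preserves activity, filtration avoids heat damage to glucose oxidase, and sugar-matched wells account for osmotic inhibition. The small inoculum limits peroxide removal by the bacteria, while catalase-only wells reveal any benefit from clearing peroxide in the broth.

Manuka honey raises a particular concern because much of its activity comes from methylglyoxal, which reacts with arginine, lysine and cysteine in proteins. Honey containing 500 mg/kg gives roughly 0.7 mM at 10% w/v, and 1 mg/mL catalase supplies roughly 1 mM of potentially reactive residues. The enzyme preparation could therefore consume some methylglyoxal, with the resulting rescue credited to peroxide. Mueller-Hinton broth already contains far more amino groups, which makes a large effect unlikely. However, manuka often produces little peroxide, and delay can rise steeply with methylglyoxal concentration, so modest scavenging could matter. None of the listed controls tests this. Inactivation of catalase by honey is less worrying, given the large excess of enzyme.

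The calculation presents a more certain problem. Peroxide production does not scale simply with honey concentration, and the delays caused by peroxide, methylglyoxal and sugar need not add together. One honey could therefore show quite different shares at different dilutions. Using whichever dilutions permit growth would compare strong and weak honeys under different conditions, and ratios become unstable when delays are short.

The assay can enter routine use with two precautions. First, validate it once using sugar-matched broth containing realistic methylglyoxal concentrations, with and without catalase, lowering the enzyme dose if rescue appears while confirming that it still clears the peroxide spike. Second, report results as catalase-reversible delay at stated, common honey concentrations, giving hours alongside percentages. The scavenging risk is probably small but worth excluding, whereas it is very likely that a single peroxide share for each honey would mislead.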